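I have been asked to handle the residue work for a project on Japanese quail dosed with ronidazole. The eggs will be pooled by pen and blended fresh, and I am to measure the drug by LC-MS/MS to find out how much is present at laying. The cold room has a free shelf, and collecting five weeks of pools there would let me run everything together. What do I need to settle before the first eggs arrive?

That shelf worries me. In previously frozen homogenate from dosed hens, a month at 4 °C typically removes more than half the metronidazole and about three quarters of its hydroxy metabolite. Prompt freezing at −20 °C preserves both for a month. I can't carry either finding straight over to ronidazole in fresh quail egg, but I have no grounds to trust refrigeration. My internal standard goes in too late to reveal storage losses.

So I'll test my own handling. I'll separately blend several unspiked pools with low but clearly quantifiable residues and assay each in triplicate. Aliquots will sit at 4 °C and −20 °C for my longest intended wait, then be reassayed against fresh standards. If everything agrees with its starting value within assay variation, that wait is acceptable. A drop in any chilled pool means freezing on arrival. A drop in the frozen ones too means checking the assay and shortening storage.

Meanwhile, I'll freeze the study pools immediately after blending and book runs every two weeks.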